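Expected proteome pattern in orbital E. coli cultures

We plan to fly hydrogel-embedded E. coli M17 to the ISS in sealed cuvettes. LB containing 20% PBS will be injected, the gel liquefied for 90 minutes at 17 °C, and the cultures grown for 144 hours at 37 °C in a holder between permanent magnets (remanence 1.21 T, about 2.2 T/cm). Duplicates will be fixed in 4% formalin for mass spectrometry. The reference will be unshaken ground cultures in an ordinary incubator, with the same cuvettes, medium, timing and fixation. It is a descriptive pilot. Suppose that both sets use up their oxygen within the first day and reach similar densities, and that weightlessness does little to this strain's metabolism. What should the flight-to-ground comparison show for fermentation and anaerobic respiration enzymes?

The comparison should show little or no systematic difference. Fermentation and anaerobic respiration enzymes should be well represented in both sets, with flight-to-ground ratios scattered around one.

Oxygen availability is the main control on these proteins. As it runs out, FNR and ArcAB shift the cells towards enzymes such as pyruvate formate-lyase, alcohol dehydrogenase AdhE and fumarate reductase, and away from aerobic respiration. Both sets make that switch within the first day and then spend about five more days without oxygen, in the same medium and at similar densities. They should therefore be fixed in much the same anaerobic, stationary state.

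Only the flight cultures sit between magnets, so could the field itself push them towards anaerobic metabolism? A direct effect large enough to matter is unlikely. At around one tesla, the magnetic energy of an unpaired electron is well under 1% of thermal energy, and there is no established route by which such a field switches on this programme. The more credible route is indirect: the gradient could gather cells into a clump that runs short of oxygen locally. However, the medium as described contains no paramagnetic additive, so that force is weak, and the unshaken ground cells also crowd together by settling. Above all, clumping could only bring oxygen depletion forward by some hours within the first day. That would matter against an aerated reference or at an early sampling time, but should leave little trace at 144 hours when both sets have long been anoxic.

Formalin will reduce recovery of some peptides, but does so in both sets, and duplicates will produce a few apparent outliers by chance. The expected pilot result is a shared anaerobic profile, with no coordinated increase in these enzymes in orbit.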